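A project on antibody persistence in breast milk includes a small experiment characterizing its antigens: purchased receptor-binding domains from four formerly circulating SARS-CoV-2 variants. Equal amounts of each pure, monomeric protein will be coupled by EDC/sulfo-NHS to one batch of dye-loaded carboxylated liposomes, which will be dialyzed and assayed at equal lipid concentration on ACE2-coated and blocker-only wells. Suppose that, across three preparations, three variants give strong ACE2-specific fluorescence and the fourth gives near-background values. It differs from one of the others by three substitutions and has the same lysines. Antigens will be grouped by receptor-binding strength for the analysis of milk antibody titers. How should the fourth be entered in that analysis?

Fluorescence here measures dye in liposomes that remain in the well after washing. For that we need intact liposomes, protein attached to them, an accessible and folded binding surface, and affinity for ACE2. Losing any one gives us the same dark well.

A sporadic handling error is unlikely across three preparations. The shared liposome batch and the three positive variants show that dye loading and the ACE2 coating work, and pure, monomeric protein argues against aggregated starting material. But equal protein input and equal lipid do not tell us how much functional protein ended up on each liposome, and a variant-specific coupling failure would repeat every time.

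Do identical lysines exclude that? They preserve the potential attachment sites, but coupling also depends on the protein approaching a negatively charged surface before the active esters hydrolyze. Three substitutions could change the net charge or a local charge patch, altering yield or orientation, or make the domain less tolerant of the coupling conditions. We cannot say which without more information. Because liposome retention is multivalent, a moderate fall in active protein density could produce a steep fall in signal.

Three substitutions can certainly destroy binding in an arbitrary mutant. This domain, however, comes from a virus that circulated in people using ACE2, so we have strong grounds to expect it to bind. Its affinity might be somewhat lower, but a well-decorated liposome should tend to mask modest differences through avidity. A near-background result therefore points more toward the conjugate or the purchased lot than toward the variant's biology. The same avidity means the three bright signals need not represent equal affinities.

Entering the fourth as a weak binder carries a substantial risk of organizing the milk titers around a reagent artifact. We should enter it as undetermined, measure ACE2 binding of all four unconjugated proteins by biolayer interferometry, and assign groups from those affinities. If the free fourth protein also fails, we should replace the lot before using it for either grouping or titers.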